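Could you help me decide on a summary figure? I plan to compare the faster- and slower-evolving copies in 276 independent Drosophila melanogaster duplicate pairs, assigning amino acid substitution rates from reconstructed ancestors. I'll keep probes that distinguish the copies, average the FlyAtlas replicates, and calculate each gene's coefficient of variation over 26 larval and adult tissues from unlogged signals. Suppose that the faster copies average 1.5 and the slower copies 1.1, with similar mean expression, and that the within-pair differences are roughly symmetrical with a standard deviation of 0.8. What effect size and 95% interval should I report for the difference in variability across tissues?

Pairing removes what the copies share, but each copy has its own probes, so measurement errors need not cancel. A constant difference in probe sensitivity does cancel, because it scales a gene's standard deviation and mean equally. Additive background and cross-hybridisation do not, and could flatten one copy's profile. To turn a coefficient of variation of 1.5 into 1.1, however, a uniform background would have to supply roughly 27% of the slower copies' mean signal while contributing essentially nothing to the faster copies. With similar mean expression, discriminating probes and the same arrays, such a one-sided error is unlikely. Similar means and averaged replicates also make it unlikely that extra noise in weak genes explains the gap.

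The choice of measure could matter too, since the coefficient of variation on unlogged signals gives considerable weight to high expression in a few tissues. Entropy or tau would give different numbers and reorder some pairs. But they respond to much the same unevenness, so reversing an average difference this large would require systematically unusual profiles. Nothing here suggests that, and your measure directly describes the relative variability you are asking about.

With 276 independent pairs and roughly symmetrical differences, a paired t interval is appropriate. The standard error is 0.8 divided by the square root of 276, or 0.048, and multiplying by 1.97 gives a margin of 0.095.

Report that the faster copies have a coefficient of variation higher by 0.40 on average, with a 95% confidence interval of 0.31 to 0.49. If you also want a standardised effect, the paired Cohen's dz is 0.50, with an approximate interval of 0.37 to 0.63. For the figure, plot the 276 faster-minus-slower differences with their mean, its interval and a line at zero, and describe the result as an association between faster evolution and less uniform expression.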